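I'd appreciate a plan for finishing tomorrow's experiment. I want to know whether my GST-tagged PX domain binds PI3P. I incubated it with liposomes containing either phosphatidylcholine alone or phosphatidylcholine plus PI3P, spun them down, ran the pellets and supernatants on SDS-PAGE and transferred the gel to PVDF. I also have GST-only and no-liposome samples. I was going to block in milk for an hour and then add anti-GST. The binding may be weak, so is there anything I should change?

Go ahead and block first, just as you planned. The order becomes a concern when lipids are spotted on a membrane and a protein must find them there. Blocker applied beforehand can then reduce the signal, possibly by masking the head groups, so the protein and blocker are best tried together. Your domain met its lipids in the tube, before the spin. Your PVDF carries protein transferred from a gel, which makes this an ordinary western blot, and milk cannot alter what has already pelleted.

Use 5% skimmed milk in PBS with 0.1% Tween 20 for an hour. Incubate with anti-GST, wash, add the HRP-conjugated secondary, wash again and take an exposure without saturated bands.

For each sample, calculate the pelleted fraction as pellet signal divided by the sum of pellet and supernatant signals, correcting for any difference in the proportions loaded. Binding is supported if PI3P reproducibly raises this fraction above that for phosphatidylcholine alone while GST stays in the supernatant. Your no-liposome sample will show how much of the domain sediments by itself.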